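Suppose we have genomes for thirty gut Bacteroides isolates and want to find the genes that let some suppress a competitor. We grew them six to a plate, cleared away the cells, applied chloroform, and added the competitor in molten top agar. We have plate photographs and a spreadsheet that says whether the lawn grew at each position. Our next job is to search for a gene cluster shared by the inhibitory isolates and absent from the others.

The usual move is to feed the spreadsheet straight into the genome comparison, but that assumes each clearing was made by the isolate beneath it. Poorly diffusing peptides can apparently ride along with the poured agar and inhibit far from their source. An inactive neighbor then becomes a positive lacking the cluster, while a true producer, dismissed as a damaged lawn, becomes a negative carrying it. Either error can make your search discard the right genes.

Go back to the photographs first. Examine each whole plate, trace streaks toward possible sources, and relabel any isolate crossed by a streak or stray patch as unresolved. Retest candidates on individual plates with a producer-free control, taking all six isolates wherever the source is uncertain. Call an isolate positive when it repeatedly inhibits alone. Vary the pouring direction too, since transport is an interpretation that you should check. No distance is known to make a neighbor safe.

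Only then compare genomes. Where possible, confirm that deleting your candidate gene reduces inhibition and that complementation restores it.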